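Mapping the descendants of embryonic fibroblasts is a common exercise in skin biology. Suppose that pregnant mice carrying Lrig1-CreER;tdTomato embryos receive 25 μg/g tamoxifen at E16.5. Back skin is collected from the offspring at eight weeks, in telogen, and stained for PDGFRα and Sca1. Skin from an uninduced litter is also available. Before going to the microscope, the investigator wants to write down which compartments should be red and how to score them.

The prediction depends on how efficiently the reporter was switched on, which should be established in a pilot litter. Sparse recombination reveals chiefly the arrector pili and dermal papilla. With efficient recombination, expect label in both of these and in papillary dermis, abundant label in the dermal sheath, and labelled fibroblasts in the reticular dermis. The adipocyte layer remains mostly dark, apart from occasional Sca1+ cells.

The familiar division into upper Lrig1+ and lower Dlk1+ lineages therefore underpredicts the territory by an entire layer. An investigator who makes reticular dermis the negative control will discard well-induced animals. Leakiness is judged from the uninduced litter.

For every animal and compartment, divide the number of tdTomato+ PDGFRα+ cells by the total number of PDGFRα+ cells. Tally the sheath apart from interfollicular fibroblasts, and mature adipocytes apart from stroma. Identify deep cells with Sca1, as adult dermis no longer expresses Dlk1 protein.

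This pattern is known mainly from small groups of adults, so measure the reticular fraction directly. Whether it reflects recombination in weakly expressing cells or later mixing remains unresolved.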